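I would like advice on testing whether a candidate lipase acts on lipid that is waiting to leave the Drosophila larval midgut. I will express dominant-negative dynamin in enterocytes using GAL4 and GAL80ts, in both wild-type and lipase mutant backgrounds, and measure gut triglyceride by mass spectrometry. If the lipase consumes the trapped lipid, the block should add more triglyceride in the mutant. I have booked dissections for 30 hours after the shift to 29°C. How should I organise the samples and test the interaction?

A comparison at 30 hours could credit the lipase with an effect that has little to do with trapped lipid. After dynamin is blocked, droplets increase within 3 hours and fill most of the posterior midgut by 6, but they are strongly reduced by 24. Prolonged inhibition may also impair uptake, though this is untested. A late difference between backgrounds could reflect how fast their guts empty, and a real difference in early retention could have vanished.

Move the harvest to about 6 hours, and proceed as follows.

1. Set up four groups, with the dynamin construct or the driver alone in each background.
2. Stain all four with Nile red at 0, 3, 6, 9, 12 and 24 hours, using your intended stage and diet. The known timings come from qualitative imaging of second instars, so your window may differ.
3. Choose the earliest time at which blocked wild-type guts resemble lipophorin knockdown, and check that the mutant is not already declining. Use 6 hours if you cannot run the pilot.
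4. Rear larvae at 18°C almost to the harvest stage, then move them onto prewarmed food at 29°C. Stagger the shifts so that every pool has the same induction time.
5. Stain siblings at harvest. If you have antibodies, check that lipid transfer particle has accumulated at enterocyte boundaries while lipophorin distribution is unchanged. If droplets are sparse, examine earlier times before extending induction.
6. Assay spare guts for total triglyceride to scale the internal standard, since images cannot give a fold change. Normalise the final values to polar lipid.
7. Calculate the interaction as (blocked mutant − control mutant) − (blocked wild type − control wild type). Obtain its confidence interval from a two-factor model with pools as replicates.

A positive interaction in this early window would be consistent with your hypothesis, although greater uptake or synthesis in the mutant would still need to be excluded.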